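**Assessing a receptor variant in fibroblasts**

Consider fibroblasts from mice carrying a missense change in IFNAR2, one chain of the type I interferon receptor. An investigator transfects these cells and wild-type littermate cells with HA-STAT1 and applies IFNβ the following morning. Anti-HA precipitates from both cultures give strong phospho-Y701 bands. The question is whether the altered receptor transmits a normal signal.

Strong bands cannot settle this question. When transiently overproduced, STAT1 may be phosphorylated independently of the receptor, compressing induction and concealing a defect. The effect is sparsely documented, and other systems remain interferon-dependent for reasons unknown. Therefore, test both genotypes beside IFNAR1-null cells, each unstimulated and stimulated. A band persisting in the null cells cannot be attributed to type I interferon provoked by transfection. Judge the receptor by the fold rise in phospho-Y701 relative to total STAT1, preferably measuring the native protein in untransfected cultures.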